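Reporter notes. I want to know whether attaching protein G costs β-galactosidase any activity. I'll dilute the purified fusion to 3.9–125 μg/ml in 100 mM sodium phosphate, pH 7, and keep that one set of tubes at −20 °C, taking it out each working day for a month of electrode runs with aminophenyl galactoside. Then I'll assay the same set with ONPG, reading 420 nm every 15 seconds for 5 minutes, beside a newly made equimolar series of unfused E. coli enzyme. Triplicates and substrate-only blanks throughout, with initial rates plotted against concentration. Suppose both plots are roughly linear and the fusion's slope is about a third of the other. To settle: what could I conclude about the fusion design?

I could conclude only that the fusion retains some activity. The threefold gap couldn't be blamed on protein G, because only the fusion would have gone through roughly twenty freeze–thaw cycles.

The buffer makes this worse. As sodium phosphate freezes, the disodium salt crystallizes and the remaining liquid can fall from pH 7 to around 4. β-Galactosidase needs an intact tetramer, and at these low concentrations, without carrier protein or cryoprotectant, repeated exposure to acid and ice could easily destroy two thirds of its activity.

Linear plots wouldn't clear this up, since a similar fractional loss in each tube gives a straight line with a lower slope. Triplicates would share the damage, and blanks only correct for substrate background.

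Change of plan: dilute both enzymes fresh on the same day, from stocks with matched storage histories, at equal molar concentrations of β-galactosidase subunit, and compare ONPG rates then. Use single-use aliquots for the electrode runs. Assaying the old set alongside fresh fusion will show what storage cost.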